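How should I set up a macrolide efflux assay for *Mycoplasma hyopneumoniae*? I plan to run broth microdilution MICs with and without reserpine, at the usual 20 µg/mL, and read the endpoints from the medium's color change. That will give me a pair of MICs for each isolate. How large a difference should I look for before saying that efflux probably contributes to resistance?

The convention is a reproducible drop of at least fourfold, but lower your reserpine to 5 µg/mL first. Adding 20 µg/mL inhibits *M. hyopneumoniae* with no antibiotic present. Your endpoint depends on growth, so that inhibition could pass for restored susceptibility. Reserpine itself is probably responsible, though its solvent has not been excluded. At 5 µg/mL, growth is normal and large shifts still show up.

This is known for the ATCC 25934 lineage in one medium. With other isolates or broths, first grow antibiotic-free cultures at 5, 10 and 20 µg/mL beside matched solvent controls and untreated culture. Take the highest dose that does not delay the color change, and confirm it with daily colony counts for 96 hours.

In the assay, keep the solvent equal in both series, and divide the MIC without reserpine by the MIC with it. A ratio of four or more suggests efflux without proving transport, and an unchanged MIC does not exclude it. Give every isolate antibiotic-free reserpine, solvent-only and untreated wells, and accept its MICs only when all three turn together.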